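Dear colleague,

A warmed solution of Triton X-114 separates into two layers, and proteins with a lipid anchor collect in the oily one. Yet when such proteins aggregate, some stay in the water and seem anchorless, probably because the lipid is tucked inside the clump. Unfolding them with guanidine sends nearly all into the detergent.

Microscopists meet something similar in biofilms. Fluorescent probes find almost no messenger RNA on the DNA fibres between cells, because the DNA shields it. Digest the fibres slightly and the signal appears. Both methods report a thing as missing when they merely cannot touch it.

Now to your project.

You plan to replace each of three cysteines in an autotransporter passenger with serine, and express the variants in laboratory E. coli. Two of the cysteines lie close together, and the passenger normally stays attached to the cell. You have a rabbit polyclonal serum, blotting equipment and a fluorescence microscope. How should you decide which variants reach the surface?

Any method that asks a probe to recognise a folded, altered protein depends on its sites remaining open. If they close, the signal falls though the amount is unchanged. Your epitopes correspond to the lipid and the RNA, and the passenger's own fold could supply the cover. Staining alone would then invent an export defect. Nor can you simply denature everything, since you would lose the distinction between inside and outside.

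Replacing one cysteine of a pair can eliminate polyclonal staining of fixed cells although the passenger is exported, works and blots normally. A changed conformation is the likely reason. So let a protease establish location first. Give intact, unfixed cells, at 10^9/mL, 20 µg/mL proteinase K at 37°C. Choose a time that removes wild-type passenger but leaves a protease-sensitive periplasmic protein, then stop digestion and blot beside untreated cells. Count a variant whose band disappears as exposed, however dark it looks under the microscope.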